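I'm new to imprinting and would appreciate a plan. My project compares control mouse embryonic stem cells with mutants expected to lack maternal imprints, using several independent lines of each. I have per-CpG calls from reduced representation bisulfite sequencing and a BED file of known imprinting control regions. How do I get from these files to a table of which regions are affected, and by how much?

Above all, look between and beside the BED intervals before you filter anything with them. Those coordinates can cut a real region in two or clip its end. Your reads cluster in short stretches, so a direct intersection can throw away half, or nearly all, of the evidence at a well-covered locus.

To prepare that view, run the differential test on the whole genome. Require a depth of at least 20 in every line, a shift of 25 percentage points or more, and q ≤ 0.01. Then draw each locus with 1–2 kb on either side, showing nonsignificant CpGs too. Count how many sites were tested, and how many lost methylation, within, between and outside the intervals.

You want stretches where controls sit around 50% and mutants have very little methylation left. Use a maternal-only mutant if you have one. With DNMT3L, for instance, losing the zygotic protein as well reduces methylation at many unrelated sites, which can mislead you.

If such a stretch fills a gap within a locus, merge the intervals. If it runs on from an edge in your replicates, extend to its last CpG. Stop wherever the pattern or reads give out. Expect to leave most entries alone, and avoid padding them all or borrowing someone else's extensions, since either can bring in nonimprinted DNA.

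Now lock the boundaries for every line. Convert each CpG to 100 × methylated reads / total reads, and average all sites that met the depth requirement, regardless of q value.

Your table should show each edit, with scores and CpG numbers before and after. Check that controls still average about half methylated and that the new sites act like those at well-annotated loci. Don't write "unassessable" until you have examined the surroundings, or "retained" merely because hits are few.

Experience with these edits is narrow, and choosing them from the samples you score can enlarge the apparent effect. Validate any that matter in fresh lines or by allele. They won't define the functional element, fill in missing reads or find an imprint your controls have lost.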